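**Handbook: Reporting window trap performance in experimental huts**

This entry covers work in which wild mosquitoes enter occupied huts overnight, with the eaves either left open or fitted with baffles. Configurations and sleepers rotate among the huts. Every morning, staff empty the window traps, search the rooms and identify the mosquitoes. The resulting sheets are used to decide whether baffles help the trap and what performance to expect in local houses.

Most people first calculate the trap's share, T/(T+R), from the trap count T and room count R, and credit any rise to escapees diverted into the trap. Yet the share can climb about 20 points with a flat or lower catch, simply because fewer mosquitoes are in the room. Neither rotation nor a small P value distinguishes these explanations.

1. **Tabulate T, R and T+R per hut-night for each configuration.** These counts decide the interpretation. Keep anophelines and culicines apart, since they may respond differently.
2. **Estimate the baffled-to-open ratio of each count, with confidence intervals.** Use a count model allowing for hut, sleeper and date. The ratio for T matters most, because it says whether the trap caught more.
3. **Divide the trap ratio by the room ratio.** For pooled counts, this equals the share's odds ratio and reveals its source. An unchanged T with a halved R doubles the odds without one extra capture.
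4. **Choose wording that fits the counts.** If T is flat or lower and R falls, write that fewer mosquitoes were found in the room, with no demonstrated gain in capture. A lower total despite blocked exits suggests restricted entry, but call this only possible, since entry was not measured. If T rises and the total holds or grows, diversion is plausible. Without counts, state that the share cannot establish better trapping.
5. **Examine percentages based on control huts likewise.** Baffling the controls can change that denominator too.
6. **Quote expected performance from the configuration most like local houses.** Performance depends on the openings. Note that uncounted escapees are excluded.

The evidence behind this advice is limited and does not rule out real gains. Other labs report mixed results, so use steps 1 and 2 to check the pattern at each new site.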